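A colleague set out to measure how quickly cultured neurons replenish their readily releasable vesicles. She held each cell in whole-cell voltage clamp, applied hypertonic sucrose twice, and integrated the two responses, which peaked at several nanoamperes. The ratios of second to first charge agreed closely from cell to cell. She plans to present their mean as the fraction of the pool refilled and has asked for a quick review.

Close agreement cannot exclude a consistent artifact. Sucrose itself can raise access resistance, which cuts the driving force during large currents and shrinks the second response. A rough doubling is possible, though the evidence is thin, so she should measure her own.

About 100 ms before each application, she should deliver a 5 mV hyperpolarizing step and divide its size by the peak capacitive current. She should report both resistances and present the charge ratio as relative recovery, suitable for comparing groups with similar resistance changes and response sizes.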